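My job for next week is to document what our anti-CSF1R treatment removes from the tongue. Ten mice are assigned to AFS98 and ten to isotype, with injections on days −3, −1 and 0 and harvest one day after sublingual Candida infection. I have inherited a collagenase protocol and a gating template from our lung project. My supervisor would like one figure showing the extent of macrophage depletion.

Most people would start by counting CD64⁺ cells as macrophages. In tongue, that would include CD64-high Langerin⁺ dendritic cells, and I could mislabel their disappearance. They are what this short treatment largely removes, while Langerin⁻ macrophage-like cells should remain roughly as numerous as in controls.

I will include trypsin to release intraepithelial cells, divide live CD45⁺CD11c⁺MHCII⁺ events by Langerin and CD11b, and plot absolute counts against infected isotype mice. Support for the pattern is thin, so I will also use Ly6C and CCR2 to check whether incoming monocytes conceal resident losses.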